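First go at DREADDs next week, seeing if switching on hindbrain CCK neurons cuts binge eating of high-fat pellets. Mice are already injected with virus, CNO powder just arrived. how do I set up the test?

I'd use intermittent access to high-fat pellets in fed mice, testing each with CNO and vehicle in counterbalanced order. Allow at least three weeks after virus injection, and aim for 8 to 12 hM3Dq mice plus fluorophore controls, since CNO can have effects of its own.

Start training now, because a stable binge can take two weeks. House singly, keep chow available, and give one initial taste to overcome neophobia. Then offer the pellets for two hours, three times weekly, at a fixed time, with saline injections beforehand. Test once intake is steady across three sessions. Daily one-hour access is a good alternative if time is tight.

Pilot the dose on chow first. In some hindbrain circuits, the usual 1 mg/kg causes a torpor-like state that itself cuts eating, which fluorophore controls can't rule out. Your neurons may differ, so compare vehicle with 0.03, 0.1, 0.3 and, if needed, 1 mg/kg intraperitoneally. Measure body temperature before dosing and at 2 and 24 hours, ideally with hourly energy expenditure, and use the lowest effective dose that spares both. If none does, report the effects together.

At 10 mL/kg, 0.1 mg/mL gives 1 mg/kg, so dilute from there. Check your powder: the dihydrochloride dissolves in saline, while the free base should go into DMSO first, then saline to about 0.5 to 1 percent DMSO. Make it fresh and match the vehicle.

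Inject 30 minutes before access using coded syringes, then weigh pellets and chow at 30, 60 and 120 minutes, collecting crumbs. Leave at least 72 hours between treatments.

Hindbrain CCK neurons can cause aversion as well as satiety, so film the sessions and follow any reduction with a conditioned taste aversion test. Chow refeeding will show whether the effect extends beyond bingeing. Finally, give CNO about two hours before perfusion to check Fos and targeting.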